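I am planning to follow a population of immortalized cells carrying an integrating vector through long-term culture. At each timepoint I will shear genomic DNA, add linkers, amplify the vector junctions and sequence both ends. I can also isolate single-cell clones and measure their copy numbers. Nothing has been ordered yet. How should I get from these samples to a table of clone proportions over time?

Two choices matter most: how you filter alignments and what you count. The customary 95% BLAT identity cutoff can silently remove a whole clone, even the largest, because its reads share a flank and fail together where that flank disagrees with the reference. All other clones then look bigger. Counting shear lengths separately understates large clones, which exhaust the available lengths, and maximum-likelihood correction may not repair this.

1. Order linkers with a unique molecular identifier (UMI), such as two random six-base blocks around a fixed anchor. Reject reads with anchor mismatches, and record the UMI before trimming.
2. Map pairs with BWA-MEM, applying no whole-read identity cutoff.
3. Require a perfect match for the first three genomic bases after the vector and, conservatively, at least 60 aligned bases. Retain repeat-overlapping reads only above a high mapping quality chosen from controls.
4. Report ambiguous hits separately, since clustering them can create abundant false sites.
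5. Merge positions within about seven bases, checking that the number of sites has levelled off at that window.
6. Divide each site's distinct UMIs by the sum over all sites. Calculate read and fragment fractions too. A leading site whose fragment fraction lies well below the other two suggests saturation.
7. Sequence your single-cell clones. One with k copies should show k major sites near 1/k each. Inspect every clone, because a good average can hide a dropout.
8. Dilute a single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%. Pick the settings that minimize the mean of (measured − expected)², and freeze them for all timepoints.

These controls matter because the evidence for both failures comes from a single cell line. Most clones tolerate strict identity, and fragment estimates can be as good as UMIs or better at about 1–10% abundance.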